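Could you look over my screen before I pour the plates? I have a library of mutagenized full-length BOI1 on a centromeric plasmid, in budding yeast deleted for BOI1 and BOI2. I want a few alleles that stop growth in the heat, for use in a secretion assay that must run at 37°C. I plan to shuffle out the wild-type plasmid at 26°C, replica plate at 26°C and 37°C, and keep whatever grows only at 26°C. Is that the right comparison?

Yes, screen at 37°C. That temperature misleads when you want to recover heat-sensitive alleles generally, because in this double deletion some plasmid-borne full-length BOI1 mutants grow at 26°C, fail at 35°C and grow quite well at 37°C. For those, 35°C is the restrictive temperature. Your assay, however, must run at 37°C, so an allele that grows there is useless to you and missing it costs nothing. You need to see failure at the temperature you will use. Score the replicas after two days, and keep the colonies that grow at 26°C and fail at 37°C.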